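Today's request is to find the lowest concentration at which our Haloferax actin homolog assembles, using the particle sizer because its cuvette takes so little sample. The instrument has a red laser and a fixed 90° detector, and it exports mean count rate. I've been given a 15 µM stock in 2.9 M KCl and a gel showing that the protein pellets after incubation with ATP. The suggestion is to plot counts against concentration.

Mean count rate is still right-angle scattering, so the sizer shares a fluorimeter's weakness here. A haloarchaeal actin can pellet and yet barely register, and I could spend the whole stock on a flat line.

First I need to know whether it takes crowding to see the polymer. I'll set up my top concentration with 3 mM MgATP, with and without 17.6% PEG 8000, plus ADP and no-protein partners. I want high counts only with protein and ATP. Salt crystals would fool me, so I'll inspect the tubes and track final KCl. If plain buffer works, I'll drop the PEG.

The dilutions then get three hours at 37 °C, with later rereads to check the plateau. Attenuation must stay fixed. After subtracting matched blanks, I'll fit counts = b + m·max(0, C − Cc), keeping several concentrations C below the break.

The recipe comes from one protein read at 315 nm, so it may need tuning. I'll check my apparent Cc against a PEG-free pelleting series.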